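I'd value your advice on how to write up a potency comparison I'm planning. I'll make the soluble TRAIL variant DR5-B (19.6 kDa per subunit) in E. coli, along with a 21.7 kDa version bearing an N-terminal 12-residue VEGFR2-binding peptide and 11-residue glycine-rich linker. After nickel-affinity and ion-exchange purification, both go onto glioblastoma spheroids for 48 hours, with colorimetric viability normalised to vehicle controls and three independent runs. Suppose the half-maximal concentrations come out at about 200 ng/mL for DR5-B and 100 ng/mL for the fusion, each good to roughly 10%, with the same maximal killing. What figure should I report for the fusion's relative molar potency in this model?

I'll start with what each nanogram contains. The fusion is about 11% heavier, so equal masses supply fewer molecules. For DR5-B, 200 ng/mL divided by 19.6 kDa gives 10.2 nM of subunits, while 100 ng/mL divided by 21.7 kDa gives 4.6 nM for the fusion. Both should assemble as trimers, giving 3.4 and 1.5 nM, with the same ratio.

Could the material differ from what I think I'm dosing? The peptide might be clipped in E. coli, or one preparation might contain more inactive protein or highly active aggregates. To erase the difference, I'd need something like half the DR5-B to be inactive while the fusion was intact. With the same core and purification, nothing here suggests that, and clipping would tend to shrink the advantage. Routine intact-mass and size-exclusion characterisation would document both preparations.

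After dosing, some protein could stick to plastic or remain in the spheroid's outer layers. Plastic losses should be small and similar in protein-containing medium, and any difference in penetration is part of potency in this model. The readout is shared and the maximal killing matches, so the midpoints are comparable.

I would report the fusion as about 2.2 times as potent as DR5-B on a molar basis. Two independent 10% errors combine to roughly 14%, giving 2.2 ± 0.3. I'd quote 4.6 versus 10.2 nM, specify that these are subunit concentrations in a 48-hour spheroid viability assay, and avoid attributing the gain to VEGFR2 binding from this comparison alone.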